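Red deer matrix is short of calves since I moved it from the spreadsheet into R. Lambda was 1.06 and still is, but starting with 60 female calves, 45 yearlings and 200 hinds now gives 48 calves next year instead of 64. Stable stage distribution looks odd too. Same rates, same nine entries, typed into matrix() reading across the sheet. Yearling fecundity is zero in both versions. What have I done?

You have almost certainly transposed the matrix. R's matrix() fills down columns by default, so values typed across the sheet turn rows into columns. Rebuild it with A <- matrix(vals, nrow = 3, byrow = TRUE), where vals holds your nine entries, or fix the existing one with A <- t(A).

A matrix and its transpose have the same eigenvalues, which is why lambda stayed at 1.06. Their left and right eigenvectors swap, so your odd stable stage distribution is really the reproductive values, rescaled. Recalculate any sensitivities and elasticities too.

Print the corrected matrix beside the sheet. Assuming calves don't breed, the top row should read 0, 0, 0.32, and A %*% c(60, 45, 200) should return 64 calves.

One number needs a second look. In a standard three-stage model, transposing makes next year's calves equal to calf survival times your 45 yearlings, which cannot exceed 45. Getting 48 suggests something else in the sheet's first column or the starting vector. Check that calf survival is below 1, that the other two entries in that column are zero, and that the vector runs calves, yearlings, hinds. For example, swapping 60 and 45 would give exactly 48 if calf survival is 0.8.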